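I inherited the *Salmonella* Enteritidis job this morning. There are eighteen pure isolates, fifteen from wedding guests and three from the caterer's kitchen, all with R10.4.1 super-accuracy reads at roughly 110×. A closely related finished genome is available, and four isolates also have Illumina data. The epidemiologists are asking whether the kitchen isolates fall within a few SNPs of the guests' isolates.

Most people would run Clair3 with `--haploid_precise` and count differences. But Clair3 sometimes mistakes a solid SNP for a heterozygote, which that flag then throws away. Could I let all the heterozygotes in? I would gain far more false calls than true ones. Could I recount the reported positions? A SNP dropped from all its carriers would stay invisible, perhaps pulling kitchen and guests falsely together.

So I need another source of candidates. I'll map once, run PACU alongside Clair3, and filter each on its own quality distribution, with frequency near 0.8. Then I'll recount the combined sites in all eighteen isolates, writing N wherever either strand lacks a clear majority. For disputes, I'll rerun without the flag and restore only what PACU and the counts back. Repeats stay if mapping is unique and depth is ordinary.

This rescue is unbenchmarked, and assemblies sometimes outperform mapping, so I'll test both routes on the four Illumina isolates. Any marginal kitchen link also gets checked in polished assemblies.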